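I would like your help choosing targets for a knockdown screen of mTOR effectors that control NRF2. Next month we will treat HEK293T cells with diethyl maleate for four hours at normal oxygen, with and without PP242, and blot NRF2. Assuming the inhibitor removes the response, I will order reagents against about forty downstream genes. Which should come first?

Those bands will reflect everything PP242 does, including any action outside mTOR. In such cells it blocks drug-induced NRF2 accumulation, though Torin1, rapamycin and serum and amino acid withdrawal do not. Your screen could therefore target the wrong pathway.

Because outcomes differ among labs, first compare those treatments with vehicle yourself, with and without activator. Confirm that Torin1 suppresses phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 at least as well as PP242. Order the library once PP242, Torin1 and genetic loss of mTOR signaling all block induction.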